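Laboratory *E. coli* K-12 retains genes for a surface sugar that it no longer makes. When it is used to attach a foreign sugar chain to a protein, these leftovers can leave most of the protein unmodified, possibly by diverting precursors. The introduced enzyme looks feeble because the familiar host is holding it back.

Performance measured in a single standard background always includes that background's handicaps, as the following case illustrates.

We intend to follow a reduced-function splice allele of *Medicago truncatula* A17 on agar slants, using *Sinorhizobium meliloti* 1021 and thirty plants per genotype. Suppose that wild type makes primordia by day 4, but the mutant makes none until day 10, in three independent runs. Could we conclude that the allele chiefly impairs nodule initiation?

Every run would share one laboratory stock, so repetition would faithfully reproduce its contribution. The weakened plant gene stands where the introduced enzyme stood, and 1021, a relatively ineffective partner for A17, stands for K-12. The delay could be inflated, concealing a later defect in nodule maturation. Evidence for this is limited to one allele, and no responsible bacterial genes are known, so the remedy is to change partners instead of deleting anything.

For now, you could write only that "primordium formation was delayed with 1021", noting its poor compatibility. Where a weak allele appears to fail can vary with the strain, however normal the control's timing. Repeat with 1021 and the highly compatible *S. medicae* WSM419 side by side, at equal density on both genotypes. Count primordia, white nodules and pink nodules around days 4, 10 and 18, and assign an initiation defect to the allele only if the lag appears with both.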